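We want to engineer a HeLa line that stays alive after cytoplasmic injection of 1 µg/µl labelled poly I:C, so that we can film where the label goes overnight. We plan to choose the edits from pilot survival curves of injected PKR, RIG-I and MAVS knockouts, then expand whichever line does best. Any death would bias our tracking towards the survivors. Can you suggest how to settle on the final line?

Your shortlist omits TRIF, the TLR3 adaptor, which contributes to killing in HeLa cells even when poly I:C is injected. Nearly harmless alone, its signal becomes deadly once PKR is active, at least partly because PKR lowers cFLIP. Deleting RIG-I or MAVS will not rescue the cells.

Run the pilot with parental cells, separate PKR and TRIF knockouts, and the combined knockout, counting survivors throughout your filming window. PKR deletion stops efficient killing, TRIF deletion helps partly, and deleting both protects fully. Make the double knockout your imaging line.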